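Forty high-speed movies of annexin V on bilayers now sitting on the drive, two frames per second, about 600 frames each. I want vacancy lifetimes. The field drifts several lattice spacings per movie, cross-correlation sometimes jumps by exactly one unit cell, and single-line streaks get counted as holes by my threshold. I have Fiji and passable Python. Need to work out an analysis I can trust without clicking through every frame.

I would score occupancy at each lattice site in Python, using Fiji only for spot checks.

1. Level each scan line by its median, masking holes. Flag streaks as pixels that differ sharply, in the same direction, from the lines above and below, and treat them as missing.
2. Register each frame to a running average of about ten aligned frames. Restrict the correlation search to less than half a lattice spacing around the previous shift, which prevents unit-cell jumps. Flag frames where all vacancies move together.
3. Fit the lattice to the aligned average, keeping sites that remain in view.
4. Measure each site's mean height relative to its neighbours, using a disc spanning several lines. In p6 annexin V, analyse the sixfold sites separately, since their loosely bound trimers come and go.
5. Assign states with separate entry and exit thresholds, starting at 30% and 70% of occupied height. For noisy traces, use a two-state hidden Markov model.
6. Estimate lifetimes with Kaplan-Meier curves, censoring vacancies still open at the end and excluding those already present at the start. Bootstrap by movie for confidence intervals.

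Validate on about 50 hand-scored events and a synthetic movie with drift and streaks, then freeze the settings and run all forty. Treat lifetimes below about one second as unresolved. A site-versus-time plot for each movie makes remaining registration slips obvious at a glance.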